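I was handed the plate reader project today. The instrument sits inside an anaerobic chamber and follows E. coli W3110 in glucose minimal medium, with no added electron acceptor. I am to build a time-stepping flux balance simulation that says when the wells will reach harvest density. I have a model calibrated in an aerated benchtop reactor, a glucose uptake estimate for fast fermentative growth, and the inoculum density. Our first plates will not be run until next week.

Every time step will reuse the model's ATP maintenance, so an error there will compound along the curve. That term was fitted as leftover ATP under respiration, about 70 mmol/gDW/h at fast growth. Fermenting cells come out near 20, with hardly any growth dependence. If I only switch oxygen off, growth could be a third to a half too slow, and I would harvest late.

With nothing to fit yet, I'll set the maintenance reaction's lower bound to 20 and the growth-associated cost near zero, then vary both. I must edit ATP, water, ADP, phosphate and protons together and leave building-block ATP alone. The 20 already covers protein polymerization, so none of the old cost goes on top.

I shouldn't trust the curve as glucose runs out. At 2.5 ATP per glucose, maintenance alone takes about 8 mmol glucose/gDW/h.

Labs don't all agree on these values, so I'll test them against next week's curves and the acetate, ethanol and formate rates. Once I have data at several growth rates, I'll fit my own slope and intercept.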